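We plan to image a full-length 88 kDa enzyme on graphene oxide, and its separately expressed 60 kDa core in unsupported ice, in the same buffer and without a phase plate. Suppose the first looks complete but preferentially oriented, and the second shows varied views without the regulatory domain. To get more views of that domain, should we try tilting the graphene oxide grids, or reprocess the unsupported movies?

Best answer: Many would call the enzyme too small to tilt, but 88 kDa is within the range where tilting can help.

Reprocessing is tempting because an average reflects the commonest species and can bury a rarer one. When a full-length protein looks truncated in unsupported ice, removing the partial classes and repeating 2D classification with more classes may uncover whole molecules in useful orientations.

That requires whole molecules to have gone onto the grid. Your unsupported sample is expressed as the core alone, so none of its particles has a regulatory domain to find.

Go with tilting. It costs signal and results vary, so begin with a trial at 30–35°, and continue if you see new views with clear secondary structure and an improved map.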